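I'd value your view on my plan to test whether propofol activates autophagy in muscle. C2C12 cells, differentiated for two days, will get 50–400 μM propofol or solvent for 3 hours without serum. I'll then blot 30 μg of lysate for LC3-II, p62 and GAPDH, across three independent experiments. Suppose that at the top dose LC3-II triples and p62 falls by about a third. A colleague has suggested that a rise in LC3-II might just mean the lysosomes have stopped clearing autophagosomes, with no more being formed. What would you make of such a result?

Let's draw the autophagosome pool with an inflow and an outflow. LC3-II measures the pool, so tripling it could mean faster formation or slower clearance, as your colleague says. But we also have p62, which is consumed through that same outflow. If the lysosomes had stopped, we would expect p62 to hold steady or accumulate relative to solvent. Here it falls.

Could we get that fall despite a block? Both groups lose serum for three hours, so both have some starvation-induced autophagy. That background needn't cancel exactly, but a block would spare p62 in the propofol wells while the controls kept degrading it, pushing our comparison in the opposite direction. Reduced synthesis is also a strained explanation, because with its main disposal route closed, p62 would hardly drop a third below control so quickly.

What else differs between our lanes? Without serum to bind it, 400 μM propofol is a heavy exposure, and stressed cells might cleave p62 or shift it into an insoluble pellet. That would have to remove a third of the protein, which is unlikely if the cells remain intact and we lyse them in SDS. A graded response at lower doses would make it less likely still.

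So we would read this result as propofol increasing autophagy above the serum-free baseline, with blocked clearance alone a poor fit. To demonstrate flux directly, we can add about 100 nM bafilomycin A1 to both solvent and propofol wells. We should expect LC3-II to be higher with propofol plus bafilomycin than with bafilomycin alone, and the p62 loss to be largely prevented.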